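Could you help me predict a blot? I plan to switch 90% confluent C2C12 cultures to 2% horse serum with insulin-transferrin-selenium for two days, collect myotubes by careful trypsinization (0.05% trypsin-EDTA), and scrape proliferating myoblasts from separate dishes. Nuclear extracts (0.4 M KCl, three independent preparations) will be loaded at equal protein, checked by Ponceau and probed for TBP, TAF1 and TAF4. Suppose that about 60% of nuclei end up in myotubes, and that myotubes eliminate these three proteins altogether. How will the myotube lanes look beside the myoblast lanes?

You would expect clear TBP, TAF1 and TAF4 bands in the myoblast lanes and little or nothing in the myotube lanes, with comparable total Ponceau staining.

The 40% of nuclei in unfused cells could still supply all three proteins if those cells came off with the myotubes. However, brief, dilute trypsin preferentially releases myotubes and leaves most mononucleated cells attached. As a rough illustration, if you collected all the myotubes plus a tenth to a quarter of the unfused cells, the latter would contribute only about 6–14% of the harvested nuclei. Even with no enrichment at all, the signal would fall to roughly 40% of the myoblast level, assuming similar protein yields per nucleus. Carryover can therefore leave a residual band, but it cannot hide complete loss from the myotubes.

The expectation holds. All three proteins should be strongly depleted in the myotube lanes across your three preparations, appearing faint or undetectable at an exposure that shows the myoblast bands well.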